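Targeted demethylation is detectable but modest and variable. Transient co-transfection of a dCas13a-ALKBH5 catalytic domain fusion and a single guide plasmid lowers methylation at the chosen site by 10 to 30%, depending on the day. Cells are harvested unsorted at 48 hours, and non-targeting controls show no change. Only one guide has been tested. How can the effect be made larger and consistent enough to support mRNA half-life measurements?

The likeliest limit is delivery, because untransfected cells dilute the effect by a different amount each day. Put the editor, guide and a fluorescent marker on one plasmid, or mark both plasmids, and compare sorted with unsorted cells from one transfection. If sorting gives a larger, steadier drop, delivery is your problem.

Guide position comes next, as a first guide is rarely the best. Check whether yours covers the methylated adenosine, since dLwaCas13a with the catalytic domain on a short linker can fail from even a few nucleotides away. Test three or four staggered spacers covering the site, plus two flanking it because reach varies with the construct, and keep the best two. If sorted cells still edit poorly with every guide, compare 48 and 72 hours, and nuclear versus cytoplasmic versions of the fusion.

Some scatter may be the assay, so measure one RNA preparation on separate days. With SELECT, normalise to a nearby unmethylated adenosine.

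For half-lives, I would make a stable pool with a doxycycline-inducible cytoplasmic editor, using piggyBac, and aim for a reproducible reduction approaching half. Induce for 48 hours, add actinomycin D at 5 µg/ml, and sample at 0, 1, 2, 4 and 6 hours in three independent experiments, confirming editing at time zero. Use 4sU labelling for longer-lived transcripts. Include two working guides, a non-targeting guide and an inactive ALKBH5 H204A fusion, since binding alone can block readers and alter decay.

If editing stays modest, mutating the site genomically gives a cleaner test.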